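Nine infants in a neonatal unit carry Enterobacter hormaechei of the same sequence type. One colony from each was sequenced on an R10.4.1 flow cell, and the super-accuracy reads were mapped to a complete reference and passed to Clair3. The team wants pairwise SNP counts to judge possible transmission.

Each pure isolate has one true base per site, but Clair3 sometimes labels real SNPs heterozygous, and `--haploid_precise` drops them. Admitting all such labels adds more errors than it repairs.

Recounting reaches only listed sites, so SNPs dropped in every carrier stay invisible. The list therefore needs another source:

Candidates = Clair3 sites ∪ BCFtools sites, across all isolates.

Recount these in every isolate, including uniquely mapped repeats of normal depth. Require clear majorities on both strands, or assign N. This reasoning is unbenchmarked, so validate against Illumina and check borderline clusters with polished assemblies.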